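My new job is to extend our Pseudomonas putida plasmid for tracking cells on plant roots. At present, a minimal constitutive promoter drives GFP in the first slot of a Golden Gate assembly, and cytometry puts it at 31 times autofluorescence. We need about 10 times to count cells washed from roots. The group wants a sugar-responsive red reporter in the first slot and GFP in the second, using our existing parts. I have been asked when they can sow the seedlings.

I cannot give a date from the parts list alone. The second slot puts a different scar just upstream of the -35 box, in DNA that RNA polymerase contacts. In E. coli, that can change a short promoter's output more than tenfold. Neither the size of the effect nor the spacer remedy is established for my host, so I must measure both in P. putida.

With brightness B and an f-fold loss, I expect 1 + (B - 1)/f times autofluorescence. Allowing tenfold gives me 4, which is too dim. Keeping GFP at its present junction is the cheapest answer, so I will ask about that first. I will not trust a spacer just because software finds no structure or promoter motifs in it. If the order is fixed, my plan is this.

1. I will measure GFP behind each intended junction. If it is bright enough, no screen is needed. Otherwise, the current plasmid sets my target, and the worst junction hosts the library.
2. I will add 36 random bases between scar and promoter by inverse PCR with two 5'-phosphorylated primers, each extended by 18 degenerate bases, followed by DpnI digestion and blunt ligation.
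3. I will measure about two 96-well plates of P. putida clones, comparing geometric means with the target. If the sugar promoter needs a spacer too, I will screen it with and without sugar, with its regulator present.
4. I will retest and sequence the matches. If there are none, I will change the promoter or ribosome binding site.
5. I will store each spacer and promoter as one part, using different spacers for repeated promoters to limit recombination.
6. I will swap the junction or order and check that brightness and induction hold.

Polymerase may reach past the spacer, so sowing waits until I have measured the final plasmid.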